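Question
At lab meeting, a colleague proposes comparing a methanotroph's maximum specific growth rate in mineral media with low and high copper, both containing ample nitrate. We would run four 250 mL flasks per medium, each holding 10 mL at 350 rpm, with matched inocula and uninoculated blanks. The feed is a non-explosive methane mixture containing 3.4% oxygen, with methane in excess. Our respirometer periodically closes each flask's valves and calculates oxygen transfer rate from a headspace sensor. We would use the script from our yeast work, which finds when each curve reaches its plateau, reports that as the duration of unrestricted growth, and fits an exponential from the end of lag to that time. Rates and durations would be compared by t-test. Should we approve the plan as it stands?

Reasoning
The script assumes that respiration rises exponentially until it meets a ceiling, so the question is whether anything here bends the curve earlier.

Closing the valves could starve the culture, but the headspace holds about 0.3 mmol of oxygen, and even an uptake of 10 mmol per litre per hour would remove only a few percent in five minutes. Low oxygen can permit nitrogen fixation in some methanotrophs, but ample nitrate should suppress it. Methane is in excess, and the blanks cover abiotic sensor responses.

The gas mixture does more than prevent explosions, however. At 3.4% oxygen, the medium saturates near 40 micromolar, against about 240 in air, and no amount of shaking raises that. Dissolved oxygen then falls as demand grows, to about 20 micromolar at half the transfer ceiling and 8 at four fifths. Yeast in air barely notices the decline until the end, because its respiratory oxidase has a very high affinity. Its curve therefore has a sharp corner.

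A methanotroph also needs oxygen as a substrate for methane monooxygenase. With an illustrative half-saturation constant of 5 micromolar, activity would already be down 10% at half the ceiling and 30% at four fifths. The curve would round off gradually, and the script would count restricted growth as unrestricted, overstating duration and understating rate.

That bias might cancel if both media shared it. However, it is established biology that copper switches many methanotrophs from the soluble to the particulate enzyme, and their oxygen affinities cannot be assumed equal. There is thus a real risk of an affinity difference appearing as a difference in maximum growth rate. Tight replicates would only make the t-test more convincing. The size of the bias is uncertain, but it could well rival the copper effect.

The plan should be approved only with a changed analysis. Keep the cultures as designed, fit only the early stretch where the logarithm of oxygen transfer rate is linear in time, and end unrestricted growth where each curve leaves that line.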